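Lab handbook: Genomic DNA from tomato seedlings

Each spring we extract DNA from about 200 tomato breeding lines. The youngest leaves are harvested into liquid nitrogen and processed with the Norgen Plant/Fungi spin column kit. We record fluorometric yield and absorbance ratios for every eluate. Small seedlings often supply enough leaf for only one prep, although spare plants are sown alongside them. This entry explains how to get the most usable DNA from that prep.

**Lyse at room temperature.** The kit's 65°C incubation seems the natural way to maximize recovery, but in this CTAB buffer it can lose about a third of the DNA obtainable from young tomato leaves. Heat may extract polysaccharides that obstruct column binding, though that explanation is unconfirmed.

1. Grind no more than 100 mg of frozen leaf very finely, so that the buffer reaches the cell contents quickly.
2. Add 500 µL Lysis Buffer L and 1 µL RNase A. Vortex for 20 seconds to wet all the powder.
3. Stand the tubes at about 25°C for 10 minutes, inverting two or three times. This is the step that improves recovery. Stay away from cold surfaces, where CTAB can precipitate, and do not add heat to compensate for a small sample.
4. Mix in 100 µL Binding Buffer I and chill on ice for 5 minutes to help unwanted material precipitate.
5. Spin through the filter column at 20,000 × g for 2 minutes to remove solids. Bind, wash and elute according to the kit instructions.
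6. Measure every eluate by fluorometry and dilute from that value, because the gain differs between samples.
7. Look for A260/A230 near 2.0–2.2 and an intact high-molecular-weight gel band, since concentration alone says nothing about purity or breakage.
8. Before adopting another species or kit, check the detergent on the safety data sheet and divide about ten spare powders per species into equal masses, one for each temperature. Pairing removes differences between plants. Calculate exp(mean(ln(unheated yield / heated yield))) and run a Wilcoxon signed-rank test within each species, because responses can run in opposite directions.

Grasses and SDS-based kits should still start at 65°C, and no gain is expected in Arabidopsis. Support for unheated lysis comes from one laboratory, so apply step 8 to older leaves too.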